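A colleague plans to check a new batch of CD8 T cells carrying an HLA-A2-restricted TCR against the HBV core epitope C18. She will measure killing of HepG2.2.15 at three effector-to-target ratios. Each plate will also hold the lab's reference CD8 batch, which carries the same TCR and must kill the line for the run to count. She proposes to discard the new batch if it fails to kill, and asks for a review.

The plan is sound. Failure on a single line misleads when nobody knows whether the receptor can recognize that line. Some TCRs against the HBV envelope epitope S172, for instance, give no response to HepG2.2.15, although activity against other antigen-bearing cells has been seen within that group. Someone choosing among new receptors should therefore try an unrelated target before rejecting any.

Here, however, the reference batch has the same TCR in the same T-cell subset, and it meets the same targets on the same plate. Every valid run shows that those cells present enough C18 for this very receptor. If the new batch cannot kill them, the deficiency lies in the batch. A response on some other line would not make up for it, so adding one would leave the verdict unchanged.

She should match the batches for viable, TCR-positive cells, include the usual untransduced and target-only wells, and apply her normal acceptance limit. The plan is approved, and a batch that misses while the reference kills should be discarded.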